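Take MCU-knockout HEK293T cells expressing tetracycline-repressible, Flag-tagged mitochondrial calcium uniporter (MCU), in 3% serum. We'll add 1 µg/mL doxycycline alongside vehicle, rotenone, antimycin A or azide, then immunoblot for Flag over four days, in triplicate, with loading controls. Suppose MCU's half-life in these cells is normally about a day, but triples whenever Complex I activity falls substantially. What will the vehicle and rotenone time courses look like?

Once synthesis stops, a one-day half-life leaves 50%, 25%, 13% and 6% of the protein on successive days. A three-day half-life leaves about 79%, 63%, 50% and 40%. Doxycycline stops transcription, so existing messenger RNA will delay both declines, probably by several hours. Rotenone acts within minutes, well before much MCU is lost.

Doxycycline could also inhibit mitochondrial translation, deplete Complex I and stabilise MCU in the vehicle cells. However, 1 µg/mL is only about 2 µM, whereas strong respiratory impairment generally takes roughly five to ten times that or more. Mild effects are possible, but existing Complex I must also turn over or be diluted before activity falls substantially. That takes days, and about three quarters of the control MCU is gone by day two. At most, this should slightly flatten an already faint tail.

Growth is the larger competing rate, because loading equal protein counts dilution as loss. If the stated half-life describes degradation alone and cells in 3% serum double roughly every two days, the apparent vehicle half-life becomes about 16 hours. Rotenone-treated cells will grow more slowly, and a rough doubling time of four days or longer would give an apparent half-life between 1.7 and three days. Dilution therefore preserves the separation and can exaggerate it, so total protein per well should be recorded if true degradation rates are wanted.

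After a short lag, the vehicle Flag band should fall to half or less at around one day, be faint by days two to three, and retain only a few percent by day four. The rotenone band should fade much more slowly and remain clearly visible on day four, at roughly 20–40% of its starting level depending on growth. Doxycycline at this dose is unlikely to make the two courses converge.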